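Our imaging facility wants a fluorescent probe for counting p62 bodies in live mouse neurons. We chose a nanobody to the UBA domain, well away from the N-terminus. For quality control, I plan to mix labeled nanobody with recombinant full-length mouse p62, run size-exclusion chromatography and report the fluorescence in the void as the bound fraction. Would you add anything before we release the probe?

Track p62 itself across the whole run, with and without saturating probe, alongside an assembly-defective PB1 mutant. A UBA nanobody can break up oligomers without binding PB1, so the complex may elute near that mutant and your void measurement would miss it. Blot the later fractions for full-length p62, and confirm any disassembly by negative-stain microscopy. The evidence comes from a single nanobody, so yours may be harmless. If p62 does shift, however, the probe could reduce the very bodies you want to count, and you should choose one that preserves assembly.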